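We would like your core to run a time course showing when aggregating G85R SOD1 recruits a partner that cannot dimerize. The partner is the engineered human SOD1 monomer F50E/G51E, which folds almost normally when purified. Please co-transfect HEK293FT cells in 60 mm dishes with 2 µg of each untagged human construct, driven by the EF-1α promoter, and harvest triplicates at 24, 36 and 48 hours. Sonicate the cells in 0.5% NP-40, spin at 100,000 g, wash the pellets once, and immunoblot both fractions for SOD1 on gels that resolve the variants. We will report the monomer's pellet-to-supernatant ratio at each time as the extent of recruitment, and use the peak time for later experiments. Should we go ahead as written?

The ratio measures recruitment only if the monomer would have stayed soluble without G85R, so let's consider how else it could reach the pellet.

Could we be confusing the bands? The gels resolve the variants, so the lack of tags is no obstacle. Could soluble protein be carried over? One wash may leave a little, but that should mainly add a low background. Could we be too early? Strongly expressed G85R should aggregate within this window, although a maximum at 48 hours would only be our highest sampled value.

The harder question is whether F50E/G51E becomes insoluble by itself. Nearly normal folding after purification is reassuring, but it doesn't tell us what happens to newly made protein in a reducing cytosol. EF-1α expression can outrun copper loading and disulfide formation, and immature SOD1 is the form most prone to aggregation. We have also removed the stabilization that dimerization provides. The monomer might therefore pellet without any help, and because every dish contains G85R, we couldn't tell.

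Would the time course rescue us? Independent aggregation and recruitment could both rise as protein accumulates, so even tracking G85R closely wouldn't separate them. The ratio could also climb because soluble monomer is degraded while an existing pellet persists. A control at just one time wouldn't be enough either, since the background may change between harvests and shift the apparent peak that all our later experiments depend on.

So we should go ahead with one addition: dishes receiving 2 µg of monomer plasmid plus 2 µg of empty EF-1α vector, harvested in triplicate at all three times and processed alongside the rest. Provided the blots show comparable total monomer levels, we would report the excess pellet-to-supernatant ratio over that control as G85R-dependent insolubility, consistent with recruitment, and choose the time when that excess is greatest.

We should expect some monomer to pellet alone, possibly enough to explain much of the signal. We can't confidently predict how much, but we can be sure the original design wouldn't reveal it.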